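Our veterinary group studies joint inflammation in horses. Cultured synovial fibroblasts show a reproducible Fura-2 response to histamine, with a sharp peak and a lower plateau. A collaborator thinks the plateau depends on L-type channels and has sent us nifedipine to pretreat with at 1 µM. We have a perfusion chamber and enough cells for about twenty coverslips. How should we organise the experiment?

An agonist response is measured from a baseline, so anything that moves the baseline can change the answer. Nifedipine can do this by raising Ca²⁺ in some non-excitable cells, even at 1 µM. After an unrecorded pretreatment, a raised baseline or depleted stores can resemble inhibition, while a continuing climb can conceal it. Support for this effect is limited, so find out how your horse cells behave.

1. Spend the first coverslips on depolarisation. Perfuse about 50 mM KCl in place of equimolar NaCl, since a mild potassium step may miss channels. Follow with histamine to show that the cells can respond. If histamine alone works, an L-type contribution is unlikely and nifedipine has little to offer.

2. If potassium works, watch the drug arrive on fresh cells. Collect two minutes without it and five to ten minutes with it, in one unbroken recording. Ultraviolet light destroys nifedipine, so cover the reservoir and take brief exposure pairs every 5–10 seconds. Repeat with vehicle.

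3. Calculate ΔR = R − R₀ for every cell, where R is the background-corrected 340/380 ratio and R₀ is its average before the drug. A real rise exceeds noise and vehicle changes, with 340 nm fluorescence going up and 380 nm going down.

4. If there is a rise, set nifedipine aside. Subtracting its trace will not reverse changes to stores or signalling. Use potassium and a structurally unrelated blocker, which must also be tested alone.

5. If there is none, apply histamine with nifedipine still flowing. Compare peak and plateau against that day's vehicle runs, counting each coverslip as one replicate. Test the blocker against potassium too.

Your collaborator's idea is supported when depolarisation evokes entry and a blocker with no effect of its own reduces both that entry and the histamine response. Failing that, use Ca²⁺ removal and add-back to explore store-operated and TRP channels.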